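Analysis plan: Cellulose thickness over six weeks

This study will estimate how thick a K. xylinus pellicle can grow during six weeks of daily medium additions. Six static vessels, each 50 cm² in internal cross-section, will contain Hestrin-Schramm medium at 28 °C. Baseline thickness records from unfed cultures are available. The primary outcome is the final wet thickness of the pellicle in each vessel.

Conventionally, one feeds a floating pellicle and reports total height, but even 1 mm additions can submerge it, making that height a sum of unbonded sheets.

We will therefore fix stainless steel mesh at each initial liquid surface and start 5 mL daily feeds once cellulose has grown into it. The aperture will be 1 mm, since roughly 0.2 mm prevents attachment and 2 mm increases harvest losses. Because that choice has only qualitative support, we will record attachment. Thickness will count as one pellicle only if vertically cut layers remain bonded.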